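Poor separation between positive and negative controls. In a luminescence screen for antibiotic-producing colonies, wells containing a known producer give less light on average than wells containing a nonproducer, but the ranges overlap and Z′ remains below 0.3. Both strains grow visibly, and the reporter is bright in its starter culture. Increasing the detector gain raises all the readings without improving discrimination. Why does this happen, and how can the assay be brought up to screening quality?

The likeliest cause is variation between wells that is large relative to the inhibition. Gain amplifies the signal and its scatter together, so it cannot improve Z′.

First, run a plate with reporter alone, reporter plus a fully inhibitory antibiotic, and both control strains, using about 16 wells each. If reporter alone varies by more than roughly 15%, fix the handling. Use a well-mixed exponential culture, equal agar volumes and humidified incubation, and keep any top agar near 42 to 45 °C. If antibiotic wells read high only beside bright neighbours, use opaque black plates to reduce crosstalk.

If the antibiotic separates cleanly but the producer does not, inhibition is too weak or uneven. If you add the reporter in agar, try broth. Poorly diffusing antibiotics can leave a glowing rim of survivors, which imaging will reveal. Standardise the producer inoculum, spread it across the well and allow a few more days for production. Try tenfold and hundredfold less reporter, reading at about 4, 8, 24 and 48 hours, because heavy inocula, regrowth and slow production can mask inhibition.

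If only the nonproducer wells are unexpectedly dim, suspect nutrient depletion or acidification and use a richer, buffered broth. Such dimming makes partial inhibition unreliable, so call hits at 24 to 48 hours, at or below the mean of reporter-free blanks plus four standard deviations. This will miss weak producers.

Return the gain to a setting that avoids saturation, and aim for Z′ of about 0.5 or better on three separate days. If live colonies remain too variable, test agar plugs or extracts instead.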